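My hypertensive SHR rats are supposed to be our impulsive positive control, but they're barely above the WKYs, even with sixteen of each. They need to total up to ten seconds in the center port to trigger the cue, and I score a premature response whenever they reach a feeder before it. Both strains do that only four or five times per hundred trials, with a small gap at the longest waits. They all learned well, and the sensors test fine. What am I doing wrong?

My best bet is that your scoring misses responses the rats start and then cancel. If time in the port accumulates across pokes, a rat can pull out and quickly return. These premature initiations take less effort than feeder visits and are usually more frequent, so they may separate strains whose feeder counts are near the floor.

Check these in order:

- Rescore your logs for initiations per trial, counting repeats and excluding correction trials, and report them alongside early feeder entries. Add pokes per trial and time to first withdrawal. Set cutoffs for flicker and disengagement from withdrawal durations, blind to strain, checking on video that real initiations survive. Analyze short and long waits separately, choosing the split beforehand, since easy trials can dilute a difference. If SHRs withdraw more, the measure was probably the problem.
- If withdrawals are common but similar, the task may be too forgiving. Require a continuous hold, with early exits ending the trial and triggering a timeout of about five seconds, though you lose repeated initiations as a measure. Build up from half a second, since ten unbroken seconds is hard.
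- If withdrawals are rare, the waits may be too familiar. Add occasional probe sessions with longer, unpredictable waits.

SHR hyperactivity can inflate repeated poking, so measure activity independently. Also compare the proportion of trials with an early exit, though it can hit a ceiling at long waits.

If the strains still overlap, try a DRL schedule or delay discounting, and check your suppliers. The difference depends on task and substrain, particularly for WKYs, so a Wistar or Sprague Dawley comparison group helps.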